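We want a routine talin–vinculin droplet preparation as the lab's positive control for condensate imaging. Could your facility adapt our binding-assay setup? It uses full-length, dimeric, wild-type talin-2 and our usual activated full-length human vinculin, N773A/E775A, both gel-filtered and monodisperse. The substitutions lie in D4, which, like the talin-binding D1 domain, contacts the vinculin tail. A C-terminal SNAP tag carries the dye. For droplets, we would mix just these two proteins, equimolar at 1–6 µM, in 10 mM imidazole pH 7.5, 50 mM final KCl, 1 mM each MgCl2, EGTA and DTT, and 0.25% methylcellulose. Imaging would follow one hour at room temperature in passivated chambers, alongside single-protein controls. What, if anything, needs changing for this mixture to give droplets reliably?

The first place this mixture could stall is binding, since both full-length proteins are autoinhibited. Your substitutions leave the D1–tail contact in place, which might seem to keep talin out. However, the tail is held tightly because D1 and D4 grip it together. Removing one grip therefore loosens it, but the other may still keep most molecules shut. The point to settle is whether that partial opening can drive condensation with a partner that is itself closed. Your mixture contains no talin activator, so vinculin must do all the work, and detectable binding is a much lower bar than building a separate phase.

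General principles leave the outcome open, and the answer rests on a small amount of experimental data for this pair. Under low-salt, crowded conditions like yours, vinculin with either contact intact tends to give no appreciable droplets. Disrupting both allows it to condense wild-type talin-2. I would therefore expect your present mixture to stay essentially clear, and would not count on more methylcellulose to rescue it.

Make full-length vinculin carrying N773A/E775A together with K944Q/R945Q/K1061Q, which weakens the remaining tail contact. These five substitutions are sufficient, though they may not all be necessary. Use it with your existing talin and buffer, keeping the single-protein controls. Include your current mutant in the first titration to verify the difference, then choose a concentration well above the new construct's threshold for the routine preparation.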